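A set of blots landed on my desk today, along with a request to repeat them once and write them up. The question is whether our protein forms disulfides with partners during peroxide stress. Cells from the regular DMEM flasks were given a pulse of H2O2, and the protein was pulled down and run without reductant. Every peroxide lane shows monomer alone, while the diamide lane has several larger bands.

A quick write-up would call the protein insensitive to peroxide, when the cells may simply be erasing its disulfides as they form. Our regular DMEM contains 25 mM glucose, which supports NADPH production and probably keeps thioredoxin and glutathione ahead of the oxidant. An identical repeat would share that weakness, and exposing those same cells in PBS is no remedy.

I need to change how they are grown. I will culture some at 5.6 mM glucose, trying both overnight and several days, and dose them in that medium alongside high-glucose cultures. Each medium gets an untreated dish, in case low glucose alone causes oxidation, and a dish with 200 µM diamide. I will harvest early, around 15 minutes, block with 100 mM N-ethylmaleimide in PBS for five minutes at 37°C, and lyse with 100 mM iodoacetamide. After the pull-down, only bands that collapse with reductant count.

Support for this effect is thin, coming from tagged p53 in one line, so my paired cultures must settle it for our protein. Both glucose concentrations go in the report.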